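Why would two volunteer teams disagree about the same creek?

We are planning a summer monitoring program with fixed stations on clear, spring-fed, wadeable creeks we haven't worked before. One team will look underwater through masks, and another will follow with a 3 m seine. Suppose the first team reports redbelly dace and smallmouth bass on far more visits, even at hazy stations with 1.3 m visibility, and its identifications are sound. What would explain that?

That gap is typical. In such creeks, snorkeling detects these fish two to three times as often as a small seine. The reason is unsettled: fish may dodge the net, the net may be too small, or they may hide after the swimmers pass. Haze lowers detection for the seine as well, so snorkeling may stay ahead to about 1 m visibility, though evidence there is sparse. Make snorkeling your main survey above 1 m. As these creeks are new to you, keep seining some stations too, especially the haziest.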